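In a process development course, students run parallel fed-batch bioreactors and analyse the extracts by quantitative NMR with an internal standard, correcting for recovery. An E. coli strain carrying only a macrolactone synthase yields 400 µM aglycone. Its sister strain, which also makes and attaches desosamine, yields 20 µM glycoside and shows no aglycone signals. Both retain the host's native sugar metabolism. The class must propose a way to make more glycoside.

Total polyketide output can fall when sugar genes are introduced, even though every molecule gets glycosylated.

1. Do the absent aglycone signals justify working only on the synthase? No, they demonstrate conversion but conceal lost production.

2. How much room is there? Molar output relative to the aglycone-only strain is (20 + 0)/400 = 0.05, suggesting roughly twentyfold room, without promising it.

3. What comes first? Delete whichever of rmlC, wecDE and vioAB are present, since they divert the sugar precursor. Support comes mainly from flasks, so verify the benefit against the parent in reactors.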